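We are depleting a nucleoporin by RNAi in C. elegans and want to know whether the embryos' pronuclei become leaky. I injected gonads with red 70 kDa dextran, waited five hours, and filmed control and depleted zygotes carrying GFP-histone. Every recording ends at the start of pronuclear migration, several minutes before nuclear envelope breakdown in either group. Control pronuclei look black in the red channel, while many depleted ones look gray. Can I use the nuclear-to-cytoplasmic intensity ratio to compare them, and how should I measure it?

Yes, that ratio is appropriate. Dextran becomes misleading after nuclear envelope breakdown, when it accumulates in the spindle region and can hide protein enrichment if used as a baseline. Your recordings finish before that happens. You are measuring exclusion by the envelope, for which dextran is the standard probe, so use the movies you have.

1. Match embryos by stage, using the same interval before migration begins. Confirm that imaging settings were the same and that the red channel is not saturated.
2. Subtract background, measured in uninjected embryos under those settings.
3. Locate each pronucleus with GFP-histone and select its central plane. Draw a region well inside the edge so that blurred cytoplasmic light contributes as little as possible.
4. Measure mean red intensity there and in nearby cytoplasm in the same plane. Apply one placement rule throughout, ideally without knowing the treatment.
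5. Calculate R = nuclear mean/cytoplasmic mean from the corrected values. This accounts for differences in how much dextran each embryo received.
6. Plot R over time, then average it over your chosen interval. Keep maternal and paternal pronuclei separate, or average them to give one value per embryo.
7. Compare the groups, showing individual embryos and the difference with its confidence interval. Include several mothers and independent RNAi preparations, and do not count frames as replicates.
8. Record pronuclear diameter. Nucleoporin depletion can produce small nuclei, which pick up more light from their surroundings, so check that the difference persists among nuclei of similar size.

A low R means that the envelope excludes the probe. A reproducible shift toward one in depleted embryos means that the barrier to 70 kDa dextran is impaired. The ratio alone will not distinguish faulty pores from an incompletely sealed envelope, but it does answer whether the pronuclei leak.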